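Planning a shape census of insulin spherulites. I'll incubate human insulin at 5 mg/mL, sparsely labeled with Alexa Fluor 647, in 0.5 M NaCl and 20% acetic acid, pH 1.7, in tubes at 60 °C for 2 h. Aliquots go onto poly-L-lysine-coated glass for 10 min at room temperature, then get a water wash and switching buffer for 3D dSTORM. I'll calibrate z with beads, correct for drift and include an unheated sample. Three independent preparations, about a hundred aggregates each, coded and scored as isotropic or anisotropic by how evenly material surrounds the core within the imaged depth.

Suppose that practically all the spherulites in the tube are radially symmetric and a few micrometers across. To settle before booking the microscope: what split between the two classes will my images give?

The images should give nearly all isotropic spherulites, with only a few scored anisotropic because of breakage, overlapping neighbors or patchy localizations.

The shapes are established in the tube, before the aggregates meet the glass. Could the charged coating then distort them or direct lopsided growth? It would have to move or add material over a good fraction of a micrometer to change a score. Growth is much slower at room temperature than at 60 °C, and ten minutes should add very little to a body several micrometers wide. The wash then removes the soluble insulin that feeds it.

Strong electrostatic pulling is also implausible. At pH 1.7, insulin and poly-L-lysine are both positively charged, and 0.5 M salt screens their interaction within roughly half a nanometer. Adhesion may strengthen after washing, but it acts at the contact patch and will not rearrange a whole network of stiff amyloid fibrils. Slight flattening underneath would still leave material evenly distributed around the center as seen from above.

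A single 3D dSTORM acquisition typically covers only about a micrometer in depth, but a horizontal slab through a radially symmetric object is still circularly symmetric, and the scoring is confined to that depth.

The microscope can be booked as planned, with close to 100% isotropic expected in each of the three preparations and essentially no spherulites in the unheated sample.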